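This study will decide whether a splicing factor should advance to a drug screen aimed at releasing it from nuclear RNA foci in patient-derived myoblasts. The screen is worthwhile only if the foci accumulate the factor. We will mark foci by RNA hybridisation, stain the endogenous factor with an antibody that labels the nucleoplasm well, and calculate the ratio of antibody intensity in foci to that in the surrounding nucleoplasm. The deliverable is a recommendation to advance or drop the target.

A ratio showing no enrichment will not by itself eliminate the target. Nucleoplasmic staining does not guarantee detection in puncta: one p32 antibody stains an overexpressed fusion in chicken nucleoplasm yet misses its nuclear puncta. Whether this extends to our factor or protocol is not established, so we will test it.

We will express a nuclear fluorescent fusion of the factor, retaining its epitopes, in the same myoblasts. These cells will undergo the identical hybridisation and antibody protocol, with separable fluorophores. After confirming that the diffuse fusion stains, we will select RNA foci by the fusion's own fluorescence and assess antibody enrichment there. Neither the RNA signal nor an anti-tag stain can validate our antibody. Entry of the fusion will not count as endogenous recruitment.

Specific endogenous enrichment will advance the target. A negative will justify dropping it, with "no detectable enrichment", only if the antibody tracks the fusion in foci. If the fusion never enters foci, or the antibody misses it there, we will report recruitment as undetermined and hold the decision open.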